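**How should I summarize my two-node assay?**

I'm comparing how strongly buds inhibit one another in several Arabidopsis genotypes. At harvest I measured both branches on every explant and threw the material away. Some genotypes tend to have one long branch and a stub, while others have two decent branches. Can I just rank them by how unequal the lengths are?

**Best answer**

Final lengths carry no record of which bud grew when. In some genotypes the winning branch often stops, and the bud it had been holding back then grows out. The usual score, RGI = longer/(longer + shorter), can consequently slide through most of its range, from almost 1 to almost 0.5, despite strong inhibition.

Your genotypes with two decent branches are therefore ambiguous, and you need to repeat the assay with daily measurements. Allow 10–12 days, or about 19 for slow lines. Score only explants with a bud exceeding roughly 2.5 mm/day, and report the percentage that qualify.

For each explant, put bottom bud length on x and top bud length on y, then join the daily points. Tally the tracks that run diagonally (simultaneous growth), stay by an axis (dominance), or follow an axis and then bend sharply inward (sequential growth). Compare those tallies before ranking anything, since only simultaneous growth suggests weak competition.

Simply harvesting sooner is no guarantee, because a fast line can switch buds within ten days.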